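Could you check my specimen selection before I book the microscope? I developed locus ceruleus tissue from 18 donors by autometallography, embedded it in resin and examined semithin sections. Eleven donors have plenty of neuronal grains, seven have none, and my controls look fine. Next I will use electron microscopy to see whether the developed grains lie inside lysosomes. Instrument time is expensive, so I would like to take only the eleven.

Go ahead with the eleven. Dropping unstained donors causes trouble when the next instrument measures total metal, as laser ablation ICP-MS does, because it can reveal chemical forms that never develop into grains. You are locating the developed grains themselves, so your stain selects exactly what you need. Cut ultrathin sections beside the grain-rich semithin ones, sample neurons systematically, and calculate the fraction of grains within lysosomes for each donor. Describe the result as the location of stainable deposits, which requires no claim about their elemental identity or the other donors' metal content.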